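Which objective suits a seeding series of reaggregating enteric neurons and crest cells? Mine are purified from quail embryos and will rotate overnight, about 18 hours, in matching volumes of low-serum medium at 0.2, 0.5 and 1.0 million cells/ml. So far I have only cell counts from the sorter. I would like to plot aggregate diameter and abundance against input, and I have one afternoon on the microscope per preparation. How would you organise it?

The natural first move is to pick a low-power lens so that the big aggregates in the richest culture will fit. That culture is actually likely to contain your smallest ones. Diameter should stay roughly level up to about half a million cells/ml and then decline, with abundance climbing faster than input.

Assuming a fixed size also fails. A weakly adhesive outer layer of crest cells limits growth, but crowded cultures may start so many clusters that free cells run out early. That account remains a hypothesis, and the trend has only one laboratory behind it, so find your own threshold.

Spend the first afternoon piloting 0.2 and 1.0 million. Try 20× phase contrast and confirm that it resolves the little aggregates at 1.0 million. Then divide your sizing target, 50 or more, by the count per field at 0.2 million. That sample may need over five times as many fields as the dense one.

Forecast abundance from N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³), with N the count, C the seeding density, f the share of cells incorporated and d the diameter. This works because division is negligible, provided packing and volumes match. For illustration, fivefold input with diameters a quarter smaller means about twelvefold abundance at equal incorporation.

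For the main runs, recount cells once they have recovered from the sorter. Standardise harvest time, speed and sorted fraction, since longer culture, fast rotation and neuron enrichment all increase size. Decide what qualifies as an aggregate in advance, and log small or ragged clusters separately, because dropping them can conceal the decline.

Settle each sample for five minutes, pipette the bottom 20 µl onto a non-adhesive dish, swirl and measure. Get abundance by tiling the complete sample, as the central fields are artificially crowded.

Confirm the curve in independent preparations. If diameters shrink while counts merely track input, check for cell death and leftover single cells.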